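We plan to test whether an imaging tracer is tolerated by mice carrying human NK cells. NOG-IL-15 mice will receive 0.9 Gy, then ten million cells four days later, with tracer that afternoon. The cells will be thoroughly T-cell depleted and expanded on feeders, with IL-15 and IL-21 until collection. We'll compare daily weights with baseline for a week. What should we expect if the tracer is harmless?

Most people would raise graft-versus-host disease, but that is a later problem driven by T cells, which you are removing. I'm more interested in the lack of any interval between an intensive growth regime and the start of measurement.

For a while after a move, cells behave according to where they have been. In yeast, the ADH2 promoter is strong in cells raised on ethanol but weak in minimal-medium cultures that reach ethanol by exhausting glucose, possibly because protein synthesis is then limited.

Your NK cells will arrive from sustained stimulation. Such cells can make these mice lose weight within 24–48 hours, probably because they remain highly activated. The loss is usually transient, but irradiation worsens it and with some donors it is drastic. You could therefore see a dip with a harmless tracer and call it toxicity.

Rest the cells for the last two to four days. Wash them, reseed at about a million per mL in RPMI with 10% serum, and add no more cytokines. This can prevent both the weight loss and the accompanying human IFN-γ release without apparent cost to engraftment, since the host supplies IL-15. The evidence is limited, so pilot each donor without tracer, weighing daily under your humane endpoints. Begin the tracer work once the cells alone leave weights steady.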